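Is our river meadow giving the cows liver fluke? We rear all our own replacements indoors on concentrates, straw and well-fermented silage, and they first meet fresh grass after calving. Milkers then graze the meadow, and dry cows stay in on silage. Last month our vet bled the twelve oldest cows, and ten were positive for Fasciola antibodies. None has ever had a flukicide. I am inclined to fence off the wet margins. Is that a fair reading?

Best answer: Yes, those results implicate the meadow.

Positive old cows can mislead when they grazed somewhere else in their youth. Left untreated, fluke picked up by heifers can apparently keep many of them antibody positive for years, even on safe ground. A farm with that history needs numerical antibody levels, faecal tests and follow-up of negative animals before blaming the cow pasture.

Your replacements, however, get no fresh grass until they calve, so they have no heifer infection to bring along. Your dry cows are housed too. Whether a cow became infected last summer or three summers ago, the meadow is the only place she has grazed, and you do not need an age comparison to establish that.

Go ahead and fence the wet margins, and supply drinking water in troughs. Ask your vet to plan treatment for the adults, using a product permitted in dairy cows and observing its milk withdrawal rules. Then follow bulk milk antibodies over the coming seasons to see whether the trend is downward.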